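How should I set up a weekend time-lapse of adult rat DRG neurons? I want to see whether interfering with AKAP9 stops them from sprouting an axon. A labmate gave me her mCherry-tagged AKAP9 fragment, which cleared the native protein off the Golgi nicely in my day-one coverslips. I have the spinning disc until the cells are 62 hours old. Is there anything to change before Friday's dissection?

Switch to a fluorescently marked Cas9 construct targeting AKAP9. The fragment is useful at around 24–36 hours, but it compromises survival over longer movies, and a dying cell looks like one that cannot sprout. Nucleofect before plating, with a non-targeting guide in a sister dish. Knockout is quick enough in these neurons to lower AKAP9 by 48 hours and block initiation throughout your session. Confirm depletion with a 48-hour stain, and count sprouting among living, marked cells that began without axons. The fragment's time limit is only loosely established, so track deaths if you use it elsewhere.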